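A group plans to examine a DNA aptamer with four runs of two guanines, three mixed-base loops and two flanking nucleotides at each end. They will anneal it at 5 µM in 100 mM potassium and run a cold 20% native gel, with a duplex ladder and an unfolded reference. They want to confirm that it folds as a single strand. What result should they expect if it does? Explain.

Model answer: The plan asks one physical property to distinguish related species. Whenever different species can share a value of that property, the observer is liable to report only the familiar one. Two bacteriophages of like density, for example, form one band in a gradient and pass as a single phage until sequenced.

Here the familiar reading is that fast means folded monomer and slow means dimer. A slow monomer would have its strands overcounted, and a sound aptamer might be rejected.

No position can be promised. In unflanked two-tetrad quadruplexes with thymidine loops, topology alone can make a monomer run behind its unfolded strand, alongside multimers. With mixed loops and flanks, this is only a suspicion, and needs testing. The group should record heating and cooling at 295 nm and 0.2°C per minute near 5 µM, where a monomer should show no hysteresis. They should also seek eight tetrad imino peaks, several above 12.0 ppm, that disappear promptly in D2O, remembering that loop pairing could alter this pattern. Since NMR needs far more concentrated DNA, they should dilute DNA and potassium tenfold, separately, and identify monomer peaks by their relative gain. With only a slow band, they should leave strand number unassigned.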